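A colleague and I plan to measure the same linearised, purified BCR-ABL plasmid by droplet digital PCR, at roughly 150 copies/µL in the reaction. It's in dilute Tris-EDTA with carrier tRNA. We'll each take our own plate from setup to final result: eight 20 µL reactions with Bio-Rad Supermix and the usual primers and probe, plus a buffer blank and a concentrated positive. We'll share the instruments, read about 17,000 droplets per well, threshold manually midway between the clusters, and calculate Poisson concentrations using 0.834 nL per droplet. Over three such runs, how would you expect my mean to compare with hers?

I'd expect your means to be nearly the same, since you're counting the same molecules with the same instruments and droplet volume. At 150 copies/µL, there are about 0.125 copies per droplet, giving roughly 2,000 positives in 17,000. Counting error is then a little over 2% per well, and about 0.5% across your 24 wells.

Could setting your own thresholds pull you apart? Only the droplets lying between your line and hers would be scored differently. To shift the result by 5%, you'd have to disagree on about 100 droplets per well. A clean, linearised plasmid with an established assay should give two well separated clusters with little rain, and you're both aiming for the middle, where droplets are sparsest. Even disagreeing on ten would move the concentration by only about 0.5%, so that won't matter here.

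Your means should both be near 150 copies/µL and agree within a few percent, with the small gap mostly reflecting ordinary pipetting variation.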